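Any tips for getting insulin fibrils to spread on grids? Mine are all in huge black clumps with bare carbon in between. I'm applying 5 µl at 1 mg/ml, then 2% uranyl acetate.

Try diluting tenfold, to about 0.1 mg/ml, in the acid you grew them in (typically HCl at pH 2), and use freshly glow-discharged grids. At 1 mg/ml, fibrils tangle into mats that trap stain, and bare carbon between them suggests poor wetting or clumping in the tube. Insulin fibrils clump particularly near pH 5 to 6, so keep the diluent acidic and low in salt.

1. Glow discharge for 30 to 60 seconds at about 15 mA and use the grids within half an hour. The drop should spread rather than bead.
2. Resuspend the stock by pipetting 20 to 30 times, then make 1:5, 1:20 and 1:50 dilutions. Let visible lumps settle for a few minutes and sample above them.
3. Apply 3 to 5 µl for a minute and blot from the edge, leaving the surface wet.
4. Wash on two drops of dilute HCl or briefly on water. This matters most if there is any phosphate, which precipitates uranyl.
5. Touch to one drop of 2% uranyl acetate, blot, stain on a second for 30 seconds, then blot to a thin film and air dry. Spin the stain beforehand to remove crystals.

If you just get fewer clumps of the same size, the fibrils are already bundled in the tube. Give an aliquot 10 to 30 seconds in a sonic bath, bearing in mind that this shortens them and spoils length measurements. If you need intact lengths, regrow with less salt and no agitation, adding 1 to 5% seeds to keep the time reasonable. Hot, unstirred insulin can also form spherulites, which show Maltese crosses between crossed polarizers and can be removed with a brief, slow spin.

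Have a look at the edges of your existing clumps, too. Protruding fibrils confirm bundling, whereas angular or granular edges suggest stain precipitate, which a buffer-only grid will confirm. Those fringes often give usable pictures in the meantime.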